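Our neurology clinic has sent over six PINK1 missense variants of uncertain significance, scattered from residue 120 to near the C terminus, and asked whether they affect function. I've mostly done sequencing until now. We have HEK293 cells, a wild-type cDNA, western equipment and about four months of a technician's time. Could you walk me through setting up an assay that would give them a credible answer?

I'd express each variant in PINK1 knockout HEK293 cells, depolarize the mitochondria and blot for pSer65-ubiquitin. This is PINK1's direct product, so one assay captures defects in stability, activation and catalysis without needing Parkin.

Spend the first six weeks on cells and constructs. Endogenous PINK1 would mask defects, so buy or request a validated knockout, as making one could take half your time. Check that your cDNA matches the clinic's reference transcript, then order the variants or use site-directed mutagenesis, and sequence each whole plasmid. Leave PINK1 untagged, particularly at the N terminus, which directs import. Your controls are empty vector, wild type, kinase-dead D384A, a pathogenic variant such as L347P, and benign variants from ClinVar.

Use the next month to establish the assay with controls. In six-well plates, try 50 to 500 ng of plasmid and choose the lowest amount giving a clear signal, since overexpression hides partial defects. A day later, give 10 µM CCCP or DMSO for 3 h. Lyse with protease and phosphatase inhibitors, block with BSA, and probe for pSer65-ubiquitin and PINK1. Wild type should give a strong smear, and kinase-dead essentially none. If transfection is too variable, switch to stable pools.

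Then run at least three independent experiments, ideally blinded, with wild type on every gel. Quantify the whole smear within the linear range, normalize to total protein and report it as a percentage of wild type. Report full-length PINK1 (about 63 kDa) alongside, to distinguish too little protein from inactive protein. Retest borderline or normal variants at 30 to 60 minutes, when delays show best.

Variants outside the kinase domain can fail too. Residues 111 to 135 form a predicted helix that packs against the C-terminal extension, and changes in either can impair activation at the TOM import complex. Evidence on this mechanism is mixed, so check for loss of the PINK1-TOM complex on blue native PAGE before offering it as the explanation.

Agree thresholds for normal, intermediate and abnormal with the clinic beforehand. Under ClinGen guidance, moderate evidence generally takes at least eleven known benign and pathogenic controls in total, so ask early whether they need that. A normal result won't exclude every defect, and because PINK1 disease is recessive, the patient's other allele still matters.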